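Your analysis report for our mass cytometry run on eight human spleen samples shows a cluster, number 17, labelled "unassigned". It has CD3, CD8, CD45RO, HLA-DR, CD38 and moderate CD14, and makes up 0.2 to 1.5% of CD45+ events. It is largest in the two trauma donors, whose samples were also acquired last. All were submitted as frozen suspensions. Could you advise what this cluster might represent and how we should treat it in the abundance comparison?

Cluster 17 most likely represents CD8 T cell and monocyte doublets, although genuine activated CD8 cells carrying CD14 are possible. Trauma could increase either, but it is confounded with acquisition order, so we cannot attribute the difference to injury.

I would check the following, in order:

- Compare iridium DNA signal, event length and Gaussian parameters with other CD8 clusters. Roughly doubled DNA together with CD11c, CD33 or CD64, where included, indicates doublets and calls for tighter singlet gating and reclustering.
- Plot CD14 and cluster frequency against time after bead normalisation, and inspect channels one mass unit either side of CD14 and 16 below. Drift suggests sample or instrument deterioration, while a tight correlation with another channel suggests spillover needing compensation.
- If the events are viable, with DNA, CD45 and CD3 matching other CD8 cells, they may be real. Tissue CD8 cells can acquire CD14 and HLA-DR from myeloid cells, so those markers alone do not justify exclusion. How common this is in frozen spleen is uncertain, so count them in the CD8 total only if they pass these checks.

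For now, please keep the cluster separate as "CD8/CD14 events, unresolved" and run the abundance comparison with and without it. Check the activated CD8 results particularly, since removing conjugates or genuine CD14-positive T cells can selectively remove those cells. With only two trauma donors, report the difference descriptively.

If it matters biologically, rerun spare vials barcoded and pooled, or use imaging cytometry to distinguish single cells from pairs.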